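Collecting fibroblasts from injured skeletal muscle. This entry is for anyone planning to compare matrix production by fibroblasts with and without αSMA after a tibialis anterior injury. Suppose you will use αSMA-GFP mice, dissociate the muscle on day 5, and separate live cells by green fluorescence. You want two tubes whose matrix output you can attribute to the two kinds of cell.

The sorter reads GFP made from a transgene, whereas αSMA comes from the cell's own gene, so the two signals need not coincide. In infarcted hearts of one αSMA-GFP line, green cells are mostly αSMA-positive at day 4 while about four fifths of αSMA-positive cells are dark. Day 10 gives close agreement there, but treat agreement in muscle as unknown.

1. Fix and permeabilise an unsorted day-5 sample, because αSMA is intracellular and you need to see the dark cells too.
2. Co-stain for αSMA and a fibroblast marker. Count within fibroblasts, since vascular mural cells also express αSMA.
3. Calculate purity as cells with both GFP and αSMA divided by all GFP-positive cells. This tells you what the green tube holds.
4. Calculate capture as the same count divided by all αSMA-positive cells. This is the essential step, because high purity hides missed cells.
5. Keep day 5 if both values are high, and otherwise repeat on a later day. At the chosen harvest, stain some dark cells before labelling their tube αSMA-negative.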